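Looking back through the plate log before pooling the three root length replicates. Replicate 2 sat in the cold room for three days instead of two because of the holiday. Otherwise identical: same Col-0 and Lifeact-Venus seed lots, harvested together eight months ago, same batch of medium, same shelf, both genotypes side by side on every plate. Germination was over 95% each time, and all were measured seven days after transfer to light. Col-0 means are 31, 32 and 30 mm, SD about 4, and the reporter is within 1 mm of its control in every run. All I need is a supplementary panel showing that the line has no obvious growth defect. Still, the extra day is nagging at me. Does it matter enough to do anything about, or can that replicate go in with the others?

That replicate can go in with the others. Two and three days are both standard stratification times, and eight-month-old Col-0 seed should have little dormancy left. Both genotypes had the same treatment, growth was timed from transfer to light, and your control means agree closely.

For the panel, show individual roots coloured by replicate, with the three replicate means overlaid. Give the reporter's difference from Col-0 with a 95% confidence interval, treating replicate as a block, since that supports "no obvious growth defect" better than a non-significant p-value.

In the methods, "seeds were stratified for two to three days" covers it.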